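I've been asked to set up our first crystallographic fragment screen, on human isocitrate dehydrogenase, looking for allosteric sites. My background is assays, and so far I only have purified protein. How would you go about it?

I'd arrange the screen through a synchrotron facility such as Diamond's XChem, which supplies libraries, soaking and analysis. Contact them now, while you tackle the slow part, which is getting reliable crystals.

1. Check that the protein is active and homogeneous by size exclusion.
2. Choose the state to screen. IDH1 and IDH2 open and close, so cofactor, substrate, metal and mutations affect which pockets exist. Start with saturating cofactor alone (try 5 mM NADP+ or NADPH, added before setting drops), and avoid inhibitors that occupy sites you want to find. Without cofactor, nearby loops may stay mobile and swamp the analysis with false hits, even in crystals that diffract well.
3. Try published conditions for your isoform alongside commercial screens, at around 10 mg/mL. Use seeding to get hundreds of similar crystals, ideally diffracting to 2 Å, although 2.5 Å is workable. Keep any second crystal form, since packing can hide sites.
4. Test 5 to 20% DMSO for one to three hours, and settle on cryoprotection. If the cofactor density weakens, add cofactor to the soak.
5. Collect about 40 solvent-only datasets as background for PanDDA, which detects weak binding, and pilot 100 fragments. Check that it isn't repeatedly flagging the same loops in crystals without fragments.
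6. Screen 500 to 1,000 fragments at roughly 25 to 100 mM, then resoak the hits, prioritising clusters outside the active site.
7. Test hits and analogues in your assay, expecting little inhibition until affinity improves.

If the crystals won't tolerate soaking, try another form or construct. Failing that, screen by NMR or SPR and cocrystallise the best binders.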